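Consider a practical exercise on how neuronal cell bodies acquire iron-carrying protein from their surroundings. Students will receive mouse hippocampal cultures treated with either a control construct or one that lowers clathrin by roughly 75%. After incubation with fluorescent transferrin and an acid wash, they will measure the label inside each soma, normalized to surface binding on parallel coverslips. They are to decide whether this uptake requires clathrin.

A depletion control can mislead when it stands in for a different process. In such neurons at room temperature, synaptic vesicle retrieval remains almost normal at a depletion that largely eliminates transferrin entry, and becomes strongly impaired near 90% loss. That relationship varies between laboratories, so anyone studying retrieval should verify it with a depletion series. In this exercise, however, transferrin entry is itself the subject, and nothing is being inferred about synapses. Students should make the ordinary comparison and, if internalized label falls substantially, conclude that the uptake requires clathrin.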